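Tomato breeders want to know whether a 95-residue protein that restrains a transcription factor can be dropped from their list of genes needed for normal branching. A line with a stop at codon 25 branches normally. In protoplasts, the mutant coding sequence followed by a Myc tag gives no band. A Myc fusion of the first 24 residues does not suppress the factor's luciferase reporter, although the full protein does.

**Question 1. Which relevant molecule has not yet been assayed?**

Nobody has tested the bare 24-residue peptide that the plant could be making. It ends before Myc and is invisible on the blot. Fusing it to Myc adds ten residues, roughly 40 percent of its length, and that may prevent it from folding, reaching the nucleus or binding its partner. An inactive fusion is therefore compatible with a fully active natural fragment. Dropping the gene now could mean discarding one that branching depends on. Support for this possibility is limited, and its frequency in plants is unknown, so a direct test is needed.

**Question 2. How should the luciferase assay be redone?**

Begin by listing everything the allele might encode, including proteins starting at later in-frame start codons. Make a comparator that produces none of these, for example by removing every in-frame start. Removing only the first could leave a shortened protein. Change as little of the transcript as possible, so that RNA effects are not mistaken for peptide effects.

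Next comes the decisive comparison. Transfect one batch of protoplasts separately with wild type, the exact codon 25 allele with nothing fused to its peptide, the comparator and empty vector. Normalize each signal to a cotransfected control. Treating the comparator as the null, calculate (null − mutant)/(null − wild type). A result around zero supports loss of suppression, whereas a result around one or higher means the allele still works.

Use the Myc fragment in further work only if it matches an otherwise identical untagged construct. Failure with a second tag, or at the other end, settles nothing because both fusions may be impaired.

**Question 3. When can the breeders cross the gene off?**

They need plants carrying a true null, such as a complete deletion that spares overlapping genes. If these also branch normally, the protein is dispensable in those growing conditions. If only these plants branch abnormally, the breeders should test rescue with the untagged fragment. Until then, they should record that the truncation has no detectable branching defect but may retain activity, leaving the gene's necessity open.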